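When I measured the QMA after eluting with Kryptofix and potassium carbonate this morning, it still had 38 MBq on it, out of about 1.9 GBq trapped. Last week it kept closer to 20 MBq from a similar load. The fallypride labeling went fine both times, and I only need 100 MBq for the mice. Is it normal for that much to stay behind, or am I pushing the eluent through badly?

That's normal. You left 2% on the cartridge today and about 1% last week, so you recovered 98 to 99% of the fluoride. A few percent commonly stays behind with Kryptofix and potassium carbonate, and nothing here suggests you're pushing the eluent through badly. Small differences in flow, liquid left in the cartridge or how soon you measured it can easily account for the change.

I'd keep the method as it is. The extra 18 MBq makes no practical difference when you need 100 MBq of product from 1.9 GBq. In particular, don't add carbonate to recover it, because the fallypride tosylate precursor is sensitive to base and you could lose more in labeling than you gain in elution. A slow, steady push over 30 to 60 seconds, followed by a few milliliters of air, is all it needs.

Log the residue as a percentage of the trapped activity, and look into it only if it keeps climbing or exceeds roughly 5 to 10%. In that case, make fresh eluent and check its water content first, since carbonate elutes fluoride poorly when there is too little water.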